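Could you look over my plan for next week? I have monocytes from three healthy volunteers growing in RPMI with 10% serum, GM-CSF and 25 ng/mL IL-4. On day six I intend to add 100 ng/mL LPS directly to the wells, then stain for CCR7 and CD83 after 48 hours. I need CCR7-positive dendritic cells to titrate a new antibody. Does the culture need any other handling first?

Go ahead and add the stimulus directly to the wells as planned. Leftover IL-4 is a concern when TNF-α alone drives maturation. In that setting even small amounts suppress CCR7, and the cells should be washed thoroughly and returned to GM-CSF and TNF-α only. You are using LPS, with which IL-4 has little or no effect on CCR7. Extra washes would cost you cells for no expected gain.

Leave one well per volunteer unstimulated as an immature reference. At harvest, collect both floating and loosely attached cells, block Fc receptors and include a viability dye. Confirm identity with CD1a and DC-SIGN, and check that CD83 and CCR7 have risen, using an established CCR7 antibody if you have one.

Then stain equal numbers of cells with a twofold dilution series of the new antibody, holding volume, time and temperature constant. Choose the lowest concentration that gives near-maximal separation between positive and negative cells, and confirm it on the other two volunteers.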